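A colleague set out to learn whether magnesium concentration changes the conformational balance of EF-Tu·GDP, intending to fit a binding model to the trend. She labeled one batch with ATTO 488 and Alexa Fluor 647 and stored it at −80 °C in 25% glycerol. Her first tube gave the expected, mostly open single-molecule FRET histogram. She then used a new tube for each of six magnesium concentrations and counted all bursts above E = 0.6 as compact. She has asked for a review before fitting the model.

Checking one aliquot and trusting the rest is common practice, but it fails for labeled EF-Tu, which can unpredictably acquire a population at E = 0.9–1 on freezing and thawing. Her threshold counts all of that population as compact. Because each concentration used a different tube, storage effects could create or hide a magnesium trend. If a tenth of one tube were affected, a true compact fraction of 30% would read as 37%.

She should repeat the series with freshly labeled protein kept dark on ice and never frozen, equilibrating each sample with nucleotide for two hours at 37 °C. Replicates with GDP in her standard buffer will provide a reference. Every later session, and any thawed backup, should begin with that same control. If the share of doubly labeled molecules above 0.9 rises beyond the fresh replicate variation, she should relabel. Trimming those bursts from the old data would remove true compact molecules too.

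How often the artifact occurs is unknown, so her existing series may be sound. The fit should wait for at least three measurements from two purifications.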